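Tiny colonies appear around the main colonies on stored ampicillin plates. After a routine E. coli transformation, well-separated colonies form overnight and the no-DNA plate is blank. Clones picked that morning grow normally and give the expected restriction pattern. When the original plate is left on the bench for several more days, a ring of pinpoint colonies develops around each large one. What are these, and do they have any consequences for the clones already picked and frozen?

They are satellite colonies, and your frozen clones are fine. The resistant colony makes β-lactamase, which destroys the ampicillin in the surrounding agar. Untransformed cells that survived there since plating can then grow, forming a ring of tiny colonies that carry no plasmid.

Your blank no-DNA plate shows that selection was working, and you picked well-separated colonies before the satellites grew. Normal growth and the expected digest confirm that you picked real transformants, so there is nothing to repeat. Any stray plasmid-free cells will be left behind when you streak the stock on a fresh selective plate and start from a single colony, as you normally would.

In future, pick after about 16 hours, then seal the plates and store them at 4°C. If you need another clone from this old plate, touch the centre of a large colony and restreak it on fresh 100 µg/mL ampicillin. Carbenicillin at the same concentration gives fewer satellites and is useful when plates need longer incubation.

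The same enzyme also clears ampicillin from liquid cultures, allowing cells that lose the plasmid to accumulate. Avoid growing cultures much beyond overnight, and for protein expression, pellet the starter and resuspend it in fresh medium before inoculating.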